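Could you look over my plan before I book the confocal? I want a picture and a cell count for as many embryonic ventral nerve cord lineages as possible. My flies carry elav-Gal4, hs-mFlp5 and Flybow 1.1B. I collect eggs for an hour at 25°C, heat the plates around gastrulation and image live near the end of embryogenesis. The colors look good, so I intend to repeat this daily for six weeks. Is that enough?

Split your collections into two cohorts, shocking one at stages 5–8 (2.5–3.5 hours after laying) and the other at stage 11 (6–7 hours). Recombination seems to occur in delaminated neuroblasts rather than in the neuroectoderm, so six weeks of early shocks would probably leave you short of late lineages such as NB2-4, NB3-3 and NB5-4.

Give each cohort a single shock, initially 28 minutes at 37°C on sealed plates. Keep the early embryos at 14.5°C for 16–18 hours and then at 25°C for 5.5 hours. For the late embryos, use 20 hours and 2 hours respectively. Image at stages 16–17, drawing early lineages from the early cohort.

Treat your cell counts as minimums, because the switch often comes after a neuroblast's first division. Name clones by position and remaining axons, and use dye-labeled references to note absent cells.

These windows are workable but not proven best, so track lineages by cohort. If one stays rare, shift the shock toward its delamination before booking more sessions.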